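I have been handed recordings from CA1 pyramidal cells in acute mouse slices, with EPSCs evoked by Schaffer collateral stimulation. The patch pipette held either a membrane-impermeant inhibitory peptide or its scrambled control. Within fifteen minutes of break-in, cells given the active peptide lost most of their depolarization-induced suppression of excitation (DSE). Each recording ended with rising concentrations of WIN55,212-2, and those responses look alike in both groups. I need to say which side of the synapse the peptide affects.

Data like these arise because a depolarized cell makes 2-AG, which crosses back to presynaptic CB1 receptors and reduces glutamate release. Bath WIN skips the supply step. Lost DSE with a preserved WIN response is therefore usually read as a supply problem.

When would that mislead me? It can when a treatment reaches the terminals. WIN is efficacious enough to need only a fraction of the receptors, which is probably why its whole curve can survive a serious loss of CB1 function. After a bath incubation, I would want 2-AG and THC curves before calling the receptor intact. Labs differ on how much WIN conceals, so that needs checking in each preparation.

But this peptide went in through the pipette and cannot cross membranes. The terminals belong to CA3 neurons that never received it. Their receptors were not exposed, so I can use the ordinary analysis.

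1. I will check that access resistance and baseline EPSCs were stable, applying the same exclusion rules to both groups.
2. I will express DSE as the percentage fall from the preceding baseline, and compare the groups at matched times after break-in, since dialysis alone can cause rundown.
3. At each WIN concentration, I will calculate inhibition as 100 × (1 − drug amplitude/baseline amplitude).
4. I will fit logistic curves and compare EC50 and maximum, with confidence intervals, keeping track of which cells came from which animal.

If the fits agree and the DSE loss holds up against the scrambled control, I will report that the peptide acts postsynaptically, most likely by reducing endocannabinoid supply. These recordings cannot separate calcium entry from 2-AG synthesis or release, so I will leave that open. The question I was given needs no further agonists.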